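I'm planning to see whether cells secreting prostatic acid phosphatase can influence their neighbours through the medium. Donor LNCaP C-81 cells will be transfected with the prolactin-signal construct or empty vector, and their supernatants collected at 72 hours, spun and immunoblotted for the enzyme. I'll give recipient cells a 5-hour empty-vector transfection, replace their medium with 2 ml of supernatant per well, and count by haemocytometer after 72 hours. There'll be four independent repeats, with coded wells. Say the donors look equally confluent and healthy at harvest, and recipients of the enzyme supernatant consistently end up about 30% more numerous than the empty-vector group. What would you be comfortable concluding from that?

Medium transfer works best with donors that consume their medium similarly and pass on little besides what they release. Your donors are transfected tumour cells kept for three days, so both assumptions deserve a look.

The medium will be partly depleted and will contain lactate and other products, and recipients then spend another three days in it. That could slow growth, but your control medium is equally old. To produce a 30% difference, the empty-vector donors would have to exhaust theirs appreciably more. With equally confluent, healthy donors across four repeats, that is unlikely. Shared depletion may affect the size of the response, but it doesn't create a difference between groups.

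Transfected donors could also pass on plasmid complexes that survive the spin, letting recipients make the enzyme themselves. After 72 hours in culture, though, those complexes should have little transfecting activity left, and the recipients' own transfection mixture is removed when you change the medium. A small number of newly expressing cells is a poor explanation for an effect this large.

The remaining limit is that expressing the construct may change other things the donors release. Your blot establishes that the enzyme is present, but cannot identify it as the active ingredient.

I would be comfortable concluding that medium from donors expressing the prolactin-signal construct supports about 30% more recipient cells at 72 hours than matched control medium. That supports an influence on neighbours through the medium, with the secreted enzyme as the leading candidate. Counts alone don't separate proliferation from survival, and this comparison doesn't show that the prolactin signal is special. To attribute the effect to the enzyme itself, immunodeplete it alongside a mock depletion, then add it back.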